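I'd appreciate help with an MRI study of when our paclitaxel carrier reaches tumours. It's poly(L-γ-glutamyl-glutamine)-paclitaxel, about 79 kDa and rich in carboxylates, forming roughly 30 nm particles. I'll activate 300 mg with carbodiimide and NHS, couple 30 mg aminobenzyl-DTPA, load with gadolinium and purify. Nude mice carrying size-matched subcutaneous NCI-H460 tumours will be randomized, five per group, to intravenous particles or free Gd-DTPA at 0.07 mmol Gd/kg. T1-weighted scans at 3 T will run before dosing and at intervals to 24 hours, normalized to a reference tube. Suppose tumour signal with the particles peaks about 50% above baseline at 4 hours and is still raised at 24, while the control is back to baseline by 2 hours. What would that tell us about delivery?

Let's follow a particle from the tail vein. At 30 nm it largely escapes kidney filtration, circulates for hours and gradually leaks through tumour vessels into poorly drained tissue. Free Gd-DTPA enters within minutes and washes out as the kidneys clear it. Both supposed curves fit those journeys.

Does our particle behave differently because it carries a label? We are offering roughly 60 µmol of chelator to 3.8 µmol of polymer, so at most about 16 labels join a chain bearing a few hundred carboxylates. We are adding hydrophilic, anionic groups to an already hydrophilic, anionic surface. To change the broad result, we would need aggregation or a major change in clearance, which seems unlikely at that loading. Comparing size and zeta potential before and after labelling is a reasonable confirmation.

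Could our particle still be in the blood when we scan it? Some will be, but blood concentration is highest just after injection and then falls. A tumour signal that climbs for four hours therefore points to accumulation outside the vessels, with blood contributing a declining background.

Is the particle still carrying what we think? Gadolinium in DTPA should mostly stay chelated over a day, provided purification removes metal loosely held by the backbone. Paclitaxel is released gradually by ester cleavage, however, and the image follows the polymer. Relaxivity can also change after cell uptake, so brightness is only an approximate guide to amount.

We would conclude that the carrier reaches these tumours, gives peak enhancement at around four hours and remains there at 24 hours, long after the small chelate has gone. That supports passive accumulation and retention, and is a reasonable guide to the unlabelled carrier's timing. To say how much active paclitaxel reaches the tumour, we would measure released and conjugated drug in tissue at 4 and 24 hours.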